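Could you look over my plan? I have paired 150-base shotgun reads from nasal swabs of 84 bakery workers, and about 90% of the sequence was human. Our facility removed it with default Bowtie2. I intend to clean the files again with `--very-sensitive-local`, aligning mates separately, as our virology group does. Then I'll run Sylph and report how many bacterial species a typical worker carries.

That second pass could cut your species count by about two-thirds, even though the files are already cleaned. Rare species go first, so Bray-Curtis dissimilarity may barely register the change. Good viral read retention won't rule it out either. Measure the effect on your own swabs.

1. Keep the input reads under controlled access.
2. Filter them against T2T-CHM13 in two ways, once with default end-to-end alignment and once with your proposed settings. Retain only pairs in which both mates survive.
3. Run Sylph identically on both versions. For each worker, calculate richness loss as 1 − (sensitive count / default count), and compare Shannon diversity and evenness.
4. For important missing species, align the discarded reads to their genomes and the human genome. Widespread, full-length bacterial matches suggest real loss, while better human matches suggest a false call.
5. Report typical richness under both filters, with the settings.

Neither count is established as correct. Local alignment can discard bacterial reads, but leftover human reads may also support species that were never there.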